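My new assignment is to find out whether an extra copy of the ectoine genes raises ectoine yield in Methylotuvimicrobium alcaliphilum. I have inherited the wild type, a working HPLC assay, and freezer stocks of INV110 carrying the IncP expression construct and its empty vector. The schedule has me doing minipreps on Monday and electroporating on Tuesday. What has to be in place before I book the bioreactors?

I need transformants before I can compare yields, and Monday's minipreps would probably give none. INV110 lacks Dam and Dcm, and although unmethylated DNA suits many recipients, missing Dcm can abolish transformation in this one. I will move both plasmids into Dam⁺ Dcm⁺ TOP10 and purify them there. Since the evidence is limited, I will pulse an INV110 preparation alongside. If colonies remain scarce, I will consider a recipient cured of its native plasmid, which may obstruct IncP vectors even during conjugation. The booking can wait for PCR-confirmed clones.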